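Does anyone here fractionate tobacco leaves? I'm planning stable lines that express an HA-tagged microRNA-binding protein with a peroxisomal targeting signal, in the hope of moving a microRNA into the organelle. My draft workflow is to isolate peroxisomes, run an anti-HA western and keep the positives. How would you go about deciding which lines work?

Check the microRNA before discarding any western-negative line. In Arabidopsis, similar HA fusions can deliver small RNA while barely showing in peroxisomes, even with antibodies against the protein itself and strong overall expression. In tobacco, that is a risk to check.

Purify peroxisomes in parallel from lines with and without the signal, confirming similar marker levels and that both lines contain the microRNA. Probe both fractions for it, and load more protein for the fusion than for the marker. Treat import as unproven if neither cargo nor fusion appears, and keep lines where cargo arrives only with the signal.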